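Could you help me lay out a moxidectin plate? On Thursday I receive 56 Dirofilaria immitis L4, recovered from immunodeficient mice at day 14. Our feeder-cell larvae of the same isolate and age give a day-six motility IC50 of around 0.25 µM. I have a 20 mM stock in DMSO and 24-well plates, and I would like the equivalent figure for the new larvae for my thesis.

Raise your top concentration to at least 100 µM, or 400 times your present IC50, if it will dissolve. Expect the new midpoint in the tens of micromolar. Feeder cells sustain movement without normal growth, which probably explains why cultured larvae succumb so easily. Dilutions centred on 0.25 µM could use all 56 without stopping any.

Put eight larvae each into vehicle, 0.25, 3, 10, 30, 60 and 100 µM. Your stock gives 0.5% DMSO at the top, so match that in the control. Before Thursday, look for precipitate in complete medium, and describe the concentrations as nominal in your thesis. Plate some cultured larvae too, checking whether they are shorter and less completely moulted. The expected shift has only sparse support, and this gives you your own comparison.

On day six, fit percentage immotile as bottom + (top − bottom) × C/(IC50 + C), with C as dose. You need observations on both sides of 50%. If all fall short, give the highest usable dose as a lower bound. If the curve crosses but never levels off, call the IC50 approximate.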